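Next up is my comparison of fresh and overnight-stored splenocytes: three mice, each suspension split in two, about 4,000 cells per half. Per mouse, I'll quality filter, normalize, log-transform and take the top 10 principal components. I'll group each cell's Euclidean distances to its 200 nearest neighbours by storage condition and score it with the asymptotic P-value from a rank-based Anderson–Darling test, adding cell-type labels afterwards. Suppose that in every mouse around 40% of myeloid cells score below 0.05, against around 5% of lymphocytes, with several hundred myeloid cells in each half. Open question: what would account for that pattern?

If attributing this pattern to storage proved wrong, the first step to suspect would be the test, since its P-values are asymptotic and its inputs are selected neighbours. However, neighbours are chosen without reference to storage labels. If those labels are unrelated to expression, they are exchangeable across the ranked distances, which is what the test requires. With 200 neighbours, both conditions reasonably represented and few ties, the approximation should be good. Overlapping neighbourhoods correlate the scores, making the significant fraction noisier, but they do not raise its expectation. An artefact would need to inflate the nominal rate eightfold, only in myeloid cells and in all three mice. That is implausible, particularly with lymphocytes sitting at the expected 5%.

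The step that the lymphocytes cannot check is which myeloid cells survive storage and filtering. A uniform loss would only change the group sizes, which the test accommodates. Selective loss of a subtype, such as neutrophils, could shift the distances where a neighbourhood spans several subtypes, and 200 neighbours is a sizeable share of this compartment. Several hundred myeloid cells remain in each half, which excludes wholesale loss but leaves room for some contribution from composition. That would still be a real effect of storage, although it would alter how the effect is described.

The likeliest explanation is therefore that overnight storage changes the myeloid compartment, while lymphocytes show little detectable change in these ten components. This fits the tendency of monocytes, macrophages and granulocytes to mount stress responses, lose RNA quality and die sooner than resting lymphocytes. The 40% describes cells whose neighbourhoods differ detectably between conditions, and it is not a count of damaged cells. Comparing subtype proportions, and stress genes and quality metrics within each subtype, would show how much reflects altered expression and how much reflects selective survival.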